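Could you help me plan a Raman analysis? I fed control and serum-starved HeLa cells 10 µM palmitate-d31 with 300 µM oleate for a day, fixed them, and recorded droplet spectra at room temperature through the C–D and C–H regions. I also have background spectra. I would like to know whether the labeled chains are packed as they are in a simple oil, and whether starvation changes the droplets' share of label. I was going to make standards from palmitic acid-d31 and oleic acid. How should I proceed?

Your standards are suitable. They cause trouble when cells are loaded mainly with palmitate, because the droplets then develop an ordered band that fatty acid mixtures fail to match, and DPPC-d62/DOPC references are needed. Your cells received thirty times as much oleate as palmitate. The label is diluted in fluid, unsaturated fat, so an oleic-rich liquid is the natural comparison.

1. Prepare mixtures with 20, 30, 50 and 100 moles of oleic acid per mole of palmitic acid-d31 in chloroform. Spot them on calcium fluoride and let the solvent evaporate completely.
2. Measure around ten places in each spot, using the temperature and settings you used for the cells. Keep only spots that are clear, free of crystals and consistent from place to place.
3. For band shape, cut the standards to 2000–2300 cm⁻¹, take off the slope, and normalize. They should look much alike, since all are liquid. If they do, average them into one reference, y.
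4. Discard droplets with too little C–D signal. Fit the others by least squares as αy + βb + γν + δ, where b is your background and ν is wavenumber, keeping α and β at or above zero.
5. Examine the residuals, and compare peak width and position with the standards. Agreement within your replicate scatter means that the packing is indistinguishable from that in the oil. It does not give you a viscosity.
6. For label content, return to the uncropped spectra, subtract background, and divide the C–D area by the C–H area. Plot that quantity against the palmitic-to-oleic ratio of the standards and read the droplets off the line. Treat the values as approximate, because droplets also contain glycerol backbones and the cells' own lipids, and flag any outside the standards' range.
7. Average within each culture, then compare starved and control cells using independent cultures as your replicates.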